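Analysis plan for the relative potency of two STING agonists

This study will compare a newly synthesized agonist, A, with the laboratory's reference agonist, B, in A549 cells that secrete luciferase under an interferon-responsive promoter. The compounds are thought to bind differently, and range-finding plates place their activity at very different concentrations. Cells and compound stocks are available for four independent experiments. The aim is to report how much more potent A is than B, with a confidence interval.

We will estimate the potency ratio from full curves at both 8 and 24 hours. With an accumulating reporter, a slower agonist may go on gaining apparent potency once a faster one has almost stopped. Early readings then flatter the faster compound and late readings the slower one. Complete curves, matching maxima and precise replicates at one endpoint would not expose this.

1. Cell density, medium, vehicle and detection will be matched between times. Dilutions will extend far enough to capture a hundredfold fall in EC50. We will verify that the 8-hour signal defines both plateaus before accepting its fits.

2. Within each experiment, we will compute R(t) = EC50_B(t) / EC50_A(t) and, for each compound, S = EC50(8 h) / EC50(24 h). The ratio changes between readings by S_A / S_B. We will test the four values of log(S_A / S_B) against zero and back-transform the mean and its 95% confidence interval. If the factor differs from one, we will add times to learn whether R levels off.

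3. We will measure phosphorylated STING, normalized to a loading control, at 0, 0.5, 1, 2, 4 and 6 hours. To compare onset at equally effective doses, each compound will be applied at its own EC80, defined at 24 hours.

4. Similar shifts will lead to one reported ratio for the 8-to-24-hour window. Unequal shifts will lead to a ratio for each time, with none designated the true value. If only one endpoint is usable, we will state that the gap could be very different at other times.

Any delay will be described without assigning a mechanism, since a very dilute compound may simply bind or accumulate slowly. Ratios can move by more than tenfold, but the evidence on size is limited. We will therefore borrow no correction factor and draw no conclusions about whole ligand classes.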